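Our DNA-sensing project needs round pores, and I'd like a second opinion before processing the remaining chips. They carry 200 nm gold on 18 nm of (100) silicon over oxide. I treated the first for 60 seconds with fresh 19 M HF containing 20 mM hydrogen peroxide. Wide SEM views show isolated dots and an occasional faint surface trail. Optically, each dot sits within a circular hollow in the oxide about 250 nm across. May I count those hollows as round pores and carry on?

Your peroxide is 20 mM, which is already low enough for this film. Large gold particles cut sideways slits in ultrathin silicon on oxide when peroxide is plentiful, around 0.15 M, even if HF is in great excess. Your bath lacks that surplus, and the circular undercuts are what round through-pores produce. A few surface trails are normal under good conditions. Count one pore per undercut, confirm diameters by TEM, and process the remaining chips with the same recipe, freshly mixed, under full HF precautions.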